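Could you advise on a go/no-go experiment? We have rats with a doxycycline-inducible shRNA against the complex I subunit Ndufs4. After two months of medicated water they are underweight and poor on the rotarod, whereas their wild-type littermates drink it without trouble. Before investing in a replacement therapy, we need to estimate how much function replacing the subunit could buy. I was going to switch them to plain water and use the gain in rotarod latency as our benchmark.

That benchmark could promise more than replacement can deliver. Doxycycline slows mitochondrial protein synthesis, and rats short of complex I may be hurt by an exposure their littermates tolerate. The gain on plain water would then combine the subunit's return with relief from the drug. Subtracting the littermates' response cannot correct this, because they lack the vulnerability.

Base your decision on restoring NDUFS4 while the rats stay on medicated water.

1. Make synonymous changes in the cDNA so that the shRNA no longer recognizes it, and package it in an AAV that reaches the affected brain regions.
2. Try several doses and choose one giving roughly normal protein there. Examine the heart too, since a systemic dose sufficient for the brain can cause dangerous cardiac overexpression.
3. Randomize impaired rats, balanced for latency, to this vector or empty vector, with doxycycline unchanged in both. The difference between these arms is your main estimate.
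4. Run your plain-water arm alongside them, together with uninduced transgenic rats and medicated rats without knockdown. Inject some healthy rats with the vector to reveal toxicity.
5. Record weight and latency for about twelve weeks.
6. Collect nervous tissue, heart and muscle at baseline, early in recovery and at the end. Measure NDUFS4 and complex I activity, and count neurons.

A gain with vector despite continued dosing supports replacement. A gain confined to plain water, particularly one that precedes the protein, suggests that the drug was contributing. Before calling a negative result a no-go, check whether the vector missed the relevant cells, expressed too much or arrived after neurons had died.

The evidence for selective drug harm is slim, comes from mice and is not consistent across labs. Check it in your rats by depleting NDUFS4 without doxycycline and then comparing performance with and without the drug.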